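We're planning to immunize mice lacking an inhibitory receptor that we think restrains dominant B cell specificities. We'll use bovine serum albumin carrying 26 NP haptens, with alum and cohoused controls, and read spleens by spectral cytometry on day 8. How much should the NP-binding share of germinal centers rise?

You're seeking an increase in something already driven hard, and responses near a plateau barely register changes beneath them. Platelets, for instance, spread normally on half their pulling force, probably because spreading needs so little.

Your dense hapten may put controls on that plateau, so I'd expect little rise even if you're right. With ovalbumin, about 17 or more NP groups can make competition phenotypes disappear. Albumin from cattle needs its own check.

Try lighter conjugates in wild-type mice, beginning around 3 and 9 NP, and stain for hapten and carrier binders. Find a pair with opposite winners and both populations readily countable. Then compare winner-to-runner-up ratios between genotypes. Your hypothesis predicts a larger ratio in knockouts with both conjugates.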